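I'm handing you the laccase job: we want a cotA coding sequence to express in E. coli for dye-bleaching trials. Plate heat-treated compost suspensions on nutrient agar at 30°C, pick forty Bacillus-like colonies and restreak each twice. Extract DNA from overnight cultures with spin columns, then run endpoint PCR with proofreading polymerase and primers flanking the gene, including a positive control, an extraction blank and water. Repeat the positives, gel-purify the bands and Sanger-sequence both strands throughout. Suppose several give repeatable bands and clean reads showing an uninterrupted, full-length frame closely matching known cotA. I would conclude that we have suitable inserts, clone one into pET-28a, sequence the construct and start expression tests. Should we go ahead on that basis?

I start with whether these colonies are likely to carry the right gene. Heat treatment selects spore formers, and CotA is a spore-coat protein, so the source makes sense. Colony appearance will not establish species, and flanking primers may miss divergent strains, but we need only one good coding sequence. It also does not matter whether the overnight cultures have sporulated, since the gene is present either way.

Could a convincing band be misleading? Carryover from the positive control is possible, but the extraction blank, water control and repeat amplification make that unlikely. A related multicopper oxidase might give a similar band, yet full-length sequencing would distinguish it. Mixed templates are also unlikely after two restreaks and clean reads on both strands. Sequencing the final construct covers polymerase errors in the chosen clone, along with the reading frame at the vector junctions.

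Then I consider whether an intact gene could still be unsuitable for E. coli. There are no introns to remove, and CotA needs neither glycosylation nor assembly into a spore coat to function. The protein could be partly insoluble or poorly loaded with copper in the cytoplasm, and some dyes may need a mediator. Those are matters for the expression and bleaching tests, however, and do not undermine the choice of insert. An inactivating substitution remains possible, but a close, uninterrupted match makes it a small risk, and the conclusion does not yet claim an active enzyme.

I would go ahead as planned: clone one verified insert into pET-28a, sequence the construct and begin expression tests. I am confident that the risk of taking forward a wrong or broken coding sequence is low.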